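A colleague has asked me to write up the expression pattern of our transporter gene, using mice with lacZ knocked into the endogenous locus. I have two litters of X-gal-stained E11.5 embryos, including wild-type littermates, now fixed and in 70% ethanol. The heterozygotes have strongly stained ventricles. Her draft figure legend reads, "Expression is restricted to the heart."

"Restricted" is the word I have to earn. With enhancer reporters at this age, liver staining can escape notice in perfectly clear-looking embryos, probably masked by the liver's colour and the heart just above. I don't know how often that happens with knock-ins, but the anatomy is identical, and sections will tell me.

After taking photographs, I'll embed several heterozygotes and a wild type by hand, because xylene in the routine processor could strip out the precipitate. The series is ethanol at 80%, 95%, 100%, 100% and 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, with 20 minutes in each. I'll keep the slides away from xylene afterwards.

I'll cut heart and liver at 5 µm and take bright-field pictures before adding haematoxylin and eosin. The ventricles will show whether the stain survived. I'll believe a liver signal if it is inside cells on at least two sections, recurs in a second embryo and is absent from the wild type. It could be erythroblasts, so I must search the sinusoids. For now, the legend should say liver expression was "not detected in whole mount".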